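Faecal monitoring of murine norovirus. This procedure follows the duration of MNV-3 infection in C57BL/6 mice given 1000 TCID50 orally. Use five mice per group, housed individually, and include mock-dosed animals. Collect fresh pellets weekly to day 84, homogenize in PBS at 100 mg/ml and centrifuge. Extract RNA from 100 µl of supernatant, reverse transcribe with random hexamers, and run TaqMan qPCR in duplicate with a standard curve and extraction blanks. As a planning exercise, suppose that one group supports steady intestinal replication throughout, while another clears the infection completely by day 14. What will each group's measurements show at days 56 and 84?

RT-qPCR counts viral RNA whether or not it lies within an infectious particle, so consider whether leftover material could keep the cleared group positive. It would have to remain in the gut for six weeks to appear at day 56, and for ten weeks to appear at day 84. Mouse gut contents pass through in hours, the epithelium is replaced in roughly three to five days, and unprotected RNA degrades quickly. Residual RNA might extend the signal for some days after clearance, but it cannot plausibly supply fresh pellets so much later. Individual housing also prevents mice from picking up virus from a shedding cage mate.

In the group with steady replication, new virus continually enters the lumen and replaces what is excreted. Genome copies will outnumber infectious units, but a signal sustained for months reflects continuing production. Each 100 µl sample corresponds to about 10 mg of faeces, so the standard curve can be used to express results as copies per mg, allowing for the fraction of RNA assayed.

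The persistently infected group will be clearly positive at both day 56 and day 84, with broadly similar copy numbers on the two days and some scatter between mice and pellets. The group that cleared the infection will be below the detection limit on both days, like the mock-dosed animals and extraction blanks.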